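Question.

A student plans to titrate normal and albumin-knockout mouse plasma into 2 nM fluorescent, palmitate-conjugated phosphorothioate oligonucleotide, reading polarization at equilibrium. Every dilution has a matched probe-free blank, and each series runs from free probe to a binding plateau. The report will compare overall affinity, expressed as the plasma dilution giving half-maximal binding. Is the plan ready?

Model answer. Plasma's own fluorescence is the obvious worry, but the matched blanks allow its subtraction.

Polarization reflects tumbling, and hence size, so different complexes can read alike. Comparably, sugar chains can lengthen yet leave an ion-exchange column with their starting material, because neutral and charged additions cancel.

Such coincidences mislead when a signal is assigned to one species. This kind of conjugate can stay albumin-sized without albumin, plausibly on histidine-rich glycoprotein, so naming its carrier requires ranking all binders by concentration over Kd and testing them.

Here, however, the endpoint is overall affinity, to which every carrier rightly contributes. The plan is ready. Subtract the blanks from both intensity channels, fit each curve and compare the midpoints.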